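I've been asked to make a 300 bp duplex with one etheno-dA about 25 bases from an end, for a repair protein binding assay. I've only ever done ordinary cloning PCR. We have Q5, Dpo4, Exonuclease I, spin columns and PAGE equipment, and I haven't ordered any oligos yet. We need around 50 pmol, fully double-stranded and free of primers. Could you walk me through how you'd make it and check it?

I'd put the etheno-dA in a PCR primer, amplify with Q5, then use Dpo4 to finish the opposite strand, because Q5 stalls at the lesion. The catch is that Dpo4 can insert different bases or skip one there, so use the ligation route below if your assay needs a defined pair.

1. Order a purified primer of about 50 nt, with the lesion 25 bases from its 5′ end and the remainder matching your template. Get an ordinary opposing primer and an unmodified version for your control.
2. Test a 25 µl PCR, calculating the annealing temperature from only the portion 3′ of the lesion.
3. Scale up to about ten 100 µl reactions with 0.5 µM primers, 200 µM dNTPs and 30 cycles. You need 10 µg at the end, so aim for at least 20 µg here.
4. Column-purify to remove Q5, using enough columns for their capacity, and save a sample.
5. Incubate in about 500 µl of Dpo4's buffer with 200 µM dNTPs and roughly 2 units of enzyme per 100 µl for an hour at 55 °C. Pilot this on a small portion first.
6. Column-purify again straight away to remove Dpo4 and dNTPs. Primers can carry through step 4, and at 37 °C Dpo4 can extend them into dimers that Exonuclease I won't digest. Skip this cleanup only if your saved sample shows no primer on denaturing PAGE with SYBR Gold.
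7. Add Exonuclease I buffer to 1X and about 20 units of enzyme per 100 µl, incubate at 37 °C for 30 minutes, and column-purify. Skip heat inactivation to avoid melting the duplex.
8. Quantify, then run samples from before and after fill-in and the final product beside the control and primers. On 6% denaturing PAGE, the roughly 275 nt strand should become 300 nt, with no primer or new short bands visible by SYBR Gold in the final product. Native PAGE should show one band, which you can excise if there are extras or if you amplified from a plasmid, which survives the exonuclease.

For a defined pair, anneal the lesion oligo to a synthetic complement, leaving a nonpalindromic four-base overhang. Ligate this in excess to a PCR fragment cut with BsaI to match, ensuring both junction 5′ ends are phosphorylated, then purify on native PAGE.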